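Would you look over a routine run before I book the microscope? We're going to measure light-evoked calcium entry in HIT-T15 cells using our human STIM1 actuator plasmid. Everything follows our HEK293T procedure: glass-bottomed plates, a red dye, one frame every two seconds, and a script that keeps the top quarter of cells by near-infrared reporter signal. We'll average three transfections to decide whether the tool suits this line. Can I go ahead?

Look again at what the script assumes. It takes the cells with the most tool to be the fairest test, although the tool only operates equipment that the cell already owns. Change the host and you may change the stock of that equipment, so a formerly harmless excess can become a handicap.

Your actuator has to open endogenous Orai. HEK293T is forgiving, with nearly all expressing cells responding, but in HIT-T15 the bright cells give smaller rises than the dim ones. The balance of actuator to channel seems to be involved, though the mechanism is unsettled. Your average would come out too low in all three transfections, and their agreement might convince you to reject something that works.

Make two changes first. Remove the top-quarter filter, so that you keep every positive cell, even faint or unresponsive ones. Then add wells with the actuator and human Orai1 encoded on one transcript, at a modest DNA dose. For each construct, plot (F − F0)/F0 at about 100 seconds against reporter signal and test the correlation two-sided. Check F0 against brightness too, in case raised baselines are shrinking the ratios. Expect a negative slope with actuator alone, and look for responses largely unrelated to brightness once the channel is included.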